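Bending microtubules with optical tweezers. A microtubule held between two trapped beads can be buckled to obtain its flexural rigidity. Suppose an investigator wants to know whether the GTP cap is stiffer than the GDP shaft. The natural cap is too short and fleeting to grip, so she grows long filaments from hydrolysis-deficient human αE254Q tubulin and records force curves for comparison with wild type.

These curves would confound nucleotide state with mutant architecture. Although its substitution is conservative, αE254Q assembles too rapidly into curved, often thinner tubes with about half the best mimic's lattice expansion. A better specimen contains about 20% αE254Q and 80% αE254N. Adjust that proportion at fixed total tubulin until plus ends elongate at the wild-type rate, staying within 5–30% Q. Before trapping, independently confirm straight growth, wild-type-like nucleation and mostly 13 protofilaments. The resulting rigidity still describes a mimic, and a different isotype or buffer requires a fresh titration.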